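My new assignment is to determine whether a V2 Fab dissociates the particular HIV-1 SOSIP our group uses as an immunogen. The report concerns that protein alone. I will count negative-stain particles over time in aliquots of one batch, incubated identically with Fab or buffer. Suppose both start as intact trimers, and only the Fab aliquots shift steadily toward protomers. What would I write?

I would write that the Fab dissociates this immunogen under these conditions.

Fab-bound protomers mislead when someone takes their mere presence as evidence of destruction. The Fab might be collecting protomers that were already there, or ones that would have appeared during incubation anyway. They also mislead when a result with one Env is turned into a general property of the antibody, since some V2 Fabs found only on protomers of one construct bind stabilized CH505.N156Q SOSIP intact.

Neither concern touches my assignment. The starting images establish the condition of the batch, and the buffer aliquots account for spontaneous decay. An increase confined to the Fab samples is therefore due to the Fab. My claim also covers just one protein. An intact complex with CH505 would not alter what happens to our immunogen, so I have no reason to make it.

I will run the time course as planned, plot both protomer fractions, and report Fab-induced dissociation of this construct if they separate as supposed.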